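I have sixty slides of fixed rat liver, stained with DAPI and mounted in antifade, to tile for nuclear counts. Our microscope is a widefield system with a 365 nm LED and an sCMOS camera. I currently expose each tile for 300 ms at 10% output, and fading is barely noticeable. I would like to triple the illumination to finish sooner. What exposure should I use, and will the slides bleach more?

Triple the illumination and cut the exposure to 100 ms. You should get about the same counts and about the same bleaching per tile.

Power changes need more thought under pulsed two-photon excitation. There, signal and bleaching can follow different powers of intensity, and a bleaching exponent borrowed from another dye can give a badly wrong forecast. Your 365 nm LED excites DAPI by ordinary one-photon absorption, at intensities far too low for two-photon effects. At modest widefield levels, both signal and bleaching are approximately proportional to intensity multiplied by time. The usual exposure arithmetic applies, and you have no need to fit exponents.

1. Set the LED to three times its present output, which will be near 30%. Use the manufacturer's output curve or a power meter if the dial is not linear.
2. Divide the exposure by the same factor, so that 300 ms becomes 100 ms. Keep the gain, binning, filters and objective as they are.
3. Trigger the LED from the camera so that it is dark while the stage moves. Any light delivered between exposures would now cost three times as much dye.
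4. Focus in transmitted light or with brief, dim exposures, for the same reason.
5. Take one ordinary test tile. Confirm that the nuclei have about their previous brightness and that the brightest pixels are not clipped.
6. Collect your usual dark and flat-field images at the new settings, and then run the slides.

Each tile will fade about three times faster while lit, but it will be lit for a third as long, so the two changes cancel. You will save 200 ms per tile. Stage travel, autofocus and file writing will take as long as before, so expect the whole run to shorten by less than threefold.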